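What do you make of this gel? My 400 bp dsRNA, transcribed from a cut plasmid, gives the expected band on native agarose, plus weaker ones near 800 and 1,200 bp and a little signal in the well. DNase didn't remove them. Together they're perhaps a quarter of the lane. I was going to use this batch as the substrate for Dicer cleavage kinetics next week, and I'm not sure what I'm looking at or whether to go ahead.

Those are most likely dimers and trimers of your RNA, with larger networks stuck in the well. They form when one strand pairs with two partners during concentrated annealing, or when complementary single-stranded ends, often from the polylinker, join finished duplexes. I wouldn't use the batch for kinetics as it is, because Dicer is sensitive to ends and a quarter of your substrate could be cut at a different rate. You can probably rescue it by next week.

The less likely cause is RNA that really is longer, from incomplete plasmid digestion or from T7 extending its own products. To tell, heat a little in formamide loading buffer at 95 °C for five minutes and run it on 5% urea PAGE, keeping the gel hot. If everything collapses to about 400 nt, the problem is pairing. If longer species persist, suspect transcription, bearing in mind that long duplexes can resist denaturation.

For a pairing problem, dilute to about 50 to 100 ng/µL in 10 mM Tris pH 7.5, 20 mM NaCl and 1 mM EDTA, with no magnesium. Heat at 95 °C for two to three minutes, cool over an hour, and run it beside untreated material. If the ladder returns, check your map for complementary overhangs.

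If the strands are too long, confirm that the digest is complete and that the enzyme leaves blunt ends or 5′ overhangs, since 3′ overhangs encourage aberrant transcription. Then transcribe the strands separately, gel purify them and anneal them in equal molar amounts.

Either way, I'd finish by cutting the 400 bp band from a native 5% polyacrylamide gel, eluting overnight and precipitating. That's also your fallback if reannealing fails. Avoid trimming this substrate with RNase, which can leave nicks and alter the ends. Measure the concentration again, and check that an aliquot stays a single band after a mock incubation in Dicer buffer.

For future preps where exact ends don't matter, ending each transcript with tandem terminators and trimming the single-stranded tails with RNase T1 may give fewer multimers than run-off transcription. Check a pilot on a native gel before switching.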